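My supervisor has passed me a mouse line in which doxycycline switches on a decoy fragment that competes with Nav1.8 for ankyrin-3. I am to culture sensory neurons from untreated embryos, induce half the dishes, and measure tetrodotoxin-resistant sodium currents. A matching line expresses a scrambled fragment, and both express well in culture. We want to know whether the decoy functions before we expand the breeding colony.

Comparing induced and uninduced dishes seems natural, but all those neurons would be at rest. In that state, breaking the ankyrin interaction leaves conductance essentially unchanged. Its role seems to be protecting channels newly delivered during sensitization, so I could abandon a perfectly good line.

The order matters. I will induce both lines, allow at least 24 hours with fragment present, and check cell health. Only then will I add 8-Br-cAMP, at 250 µM for 30 minutes at 37°C, and patch immediately. Staggering the dishes will keep the delay short and uniform in case the response wanes. A few induced dishes will stay unstimulated.

I am extrapolating from sparse peptide and knockdown evidence, so my first check is whether cAMP increases conductance in the scrambled line. If it does, I will compare stimulated decoy with stimulated scramble, adjusting for culture, and accept a confidence interval that shows a reduction. If it does not, I will fix the stimulation before judging the mice. A drop at rest would send me looking for toxicity.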